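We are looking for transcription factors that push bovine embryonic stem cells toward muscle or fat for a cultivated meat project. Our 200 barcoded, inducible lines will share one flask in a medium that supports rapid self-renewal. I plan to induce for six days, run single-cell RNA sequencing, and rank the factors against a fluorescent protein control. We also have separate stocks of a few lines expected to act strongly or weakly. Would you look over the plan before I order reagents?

Run a small timing pilot before you commit to day 6. Take two or three strong lines and one weak line, and grow each with and without inducer in your screening medium. At 24 and 72 hours, count live cells and measure a few pluripotency and lineage markers.

The concern comes from mouse embryonic stem cells in serum and LIF. Many potent factors alter their transcriptome within a day, and such factors often reduce net growth and increase death. Some become scarce among their faster-growing neighbors, so a harvest on day 3 or 5 gives fewer hits than one on day 1, even with most of the library still present. Bovine cells need not behave the same way, but your flask has a similar mix of competitors.

Then proceed as follows.

1. Set the main harvest from the pilot. If markers have moved at 24 hours and the strong lines have fallen behind at 72, collect about 24 hours after induction. If either condition fails, stay with a later collection.

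2. Score each factor by the distance between its cells' transcriptomes and those of the fluorescent protein controls from the same harvest. Look at muscle and fat genes to see which way the cells are heading.

3. If the main harvest is early, take a second for factors that need longer to switch on lineage genes. Around 72 hours is a reasonable place to start.

4. Put the number of recovered cells next to every score. A factor with too few cells at the later harvest cannot be called inactive, so keep any early hit that vanishes and retest it alone.

5. Test persistence in individual lines. You can induce for three days, wash out the inducer, and profile on day 7 beside uninduced and continuously induced cultures.

Order the pilot reagents now, and book the sequencing once those counts and markers are in.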